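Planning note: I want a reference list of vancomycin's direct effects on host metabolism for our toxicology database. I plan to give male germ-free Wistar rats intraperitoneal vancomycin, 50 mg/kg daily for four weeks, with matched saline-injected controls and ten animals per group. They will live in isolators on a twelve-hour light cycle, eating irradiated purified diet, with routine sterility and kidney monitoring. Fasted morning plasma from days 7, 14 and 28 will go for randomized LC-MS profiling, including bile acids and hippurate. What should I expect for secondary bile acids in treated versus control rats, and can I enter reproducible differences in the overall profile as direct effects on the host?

Let's start with where secondary bile acids come from. Deoxycholate and lithocholate require bacterial 7α-dehydroxylation, and our rats have no bacteria, so both groups should sit at or near blank levels. Vancomycin cannot deplete a pool that was never made. We should see mainly conjugated primary bile acids, including taurocholate and tauromuricholates. Hippurate should be low in both groups, though not necessarily absent, because the host can conjugate whatever benzoate it obtains.

Could a microbial route creep back in? A contaminant could reach enormous numbers within days, well inside our four weeks, but we have isolators and sterility monitoring to catch that. Irradiated food can carry dead bacterial material, but a purified diet contains little, both groups eat it, and it offers no living target for the antibiotic.

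Next we consider the kidney. A 250 g rat receives 12.5 mg daily, enough for real systemic exposure by this route, while overt nephrotoxicity in rats is usually associated with doses several times higher. Milder injury over four weeks is possible and could shift many plasma metabolites, but we are monitoring for it, and it would itself be an effect on the host. Injection stress, fasting and time of day are shared with the controls, and randomization keeps instrument drift from tracking treatment.

That leaves the measurement. With a half-life of an hour or two, little drug should remain after a day, and any vancomycin-derived ions drop out during ordinary annotation. Ten rats per group will resolve shifts of around 1.3 standard deviations, or nearer two after correction for many features. We will miss subtle changes, but that limits the completeness of the list without undermining its entries.

We can go ahead as planned, expecting essentially no bacterial secondary bile acids in either group. There is little risk in entering reproducible differences as direct host effects in germ-free male rats, with direct meaning independent of the microbiota, whichever host organ responds first.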